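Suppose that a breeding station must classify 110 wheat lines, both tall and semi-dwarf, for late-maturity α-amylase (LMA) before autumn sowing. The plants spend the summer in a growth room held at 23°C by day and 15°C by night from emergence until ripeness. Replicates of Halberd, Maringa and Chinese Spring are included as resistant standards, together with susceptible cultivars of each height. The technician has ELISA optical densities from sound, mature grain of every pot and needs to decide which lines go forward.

The choice of negatives depends on the plants' temperature history. These three standards carry resistance at LMA-1 on chromosome 7B, and such wheats can express LMA when grown warm and then cool-shocked. In that kind of screen they may inflate the cutoff, which should instead come from verified lines such as Hartog and Janz. The effect has not appeared in all laboratories, so stations that use a shock should look for it by comparing treated and untreated standards.

Here, the room ran at the same cool settings throughout. The plants met neither summer heat nor a shock, and the tall standards are appropriate negatives. The ordinary analysis applies.

1. Take the logarithm of each optical density, since the scatter of ELISA readings tends to grow with their size. Average duplicate wells first, so that each pot contributes one value.
2. Inspect the controls. The resistant standards should be low and consistent, with the susceptible cultivars clearly above them. This regime allows susceptible wheats of either height to express LMA, so poor separation means that the run should be repeated.
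3. Calculate the mean, m, and standard deviation, s, of the log values for Halberd, Maringa and Chinese Spring.
4. Place the cutoff at m + 3s. This is a working convention, so confirm that it sorts cultivars of known behavior correctly at the station.
5. Compare each line with the cutoff. Advance those below it and mark those clearly above it as susceptible.
6. Retest lines that lie very near the boundary or whose replicates disagree, as in any screen.

The technician can complete the classification with the controls already grown. The report should state the growing temperatures, the standards used and the cutoff, so that later readers know the conditions under which each line passed.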